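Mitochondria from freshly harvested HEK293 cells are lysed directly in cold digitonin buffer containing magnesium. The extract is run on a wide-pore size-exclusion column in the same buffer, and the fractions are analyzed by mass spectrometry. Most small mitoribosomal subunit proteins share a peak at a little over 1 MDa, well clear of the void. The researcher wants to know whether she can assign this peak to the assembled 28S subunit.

**1. When would assembled size be a poor guide to where these proteins elute?**

It can mislead when cells are fixed with formaldehyde and then extracted in SDS. A complex then survives only if its members are covalently linked, and matrix complexes can come apart even while cytosolic ones hold. Such experiments need evidence of successful linking in each compartment.

**2. Does that concern apply to this sample?**

It does not, because she extracted and separated in cold digitonin with magnesium. These mild conditions preserve the noncovalent contacts among ribosomal proteins and RNA. The particle needs no crosslinks to stay whole, so there is no fixation to validate.

**3. How should she make the assignment?**

She should proceed as usual, comparing the peak with native size standards and calculating the median pairwise Pearson correlation among subunit profiles. Closely matching profiles at the expected particle size, far above the individual protein masses, support assembly. With that agreement, she can report the peak as the 28S subunit.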